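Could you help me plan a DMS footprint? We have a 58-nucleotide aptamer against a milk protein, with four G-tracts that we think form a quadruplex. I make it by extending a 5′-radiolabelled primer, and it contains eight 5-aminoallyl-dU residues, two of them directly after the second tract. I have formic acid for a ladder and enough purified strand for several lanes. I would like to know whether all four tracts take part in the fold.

The two aminoallyl-dU residues next to your second tract deserve particular attention. This residue, X for short, gives bands with both DMS and formic acid after piperidine treatment. That pair could look like exposed guanines and persuade you that a protected tract lies outside the fold. Each overlooked X would also displace later assignments toward the 3′ end, by one guanine in the DMS lanes or one purine in the ladder.

Here is how I would proceed.

1. Draw the predicted gel with A+G+X in the ladder and G+X in the DMS lanes. Include all eight X positions. Cleavage at residue n gives a labelled product of n−1 nucleotides.

2. Anneal equal portions in 50 mM potassium chloride and 50 mM lithium chloride. Lithium is your reference because it disfavours quadruplexes.

3. Add about 1% DMS for two minutes at room temperature in a fume hood, adjusting exposure to leave most strands intact. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes.

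4. Load both beside untreated DNA, a piperidine-only sample and a formic acid ladder of this same modified aptamer. An X band with piperidine alone shows that cleavage there needs neither DMS nor acid. A blank control still permits X bands elsewhere.

5. Number outward from a distinctive cluster, since the bottom bands may be absent. Call bands strong only in the ladder A, and sort shared bands into G and X by sequence. Gaps should fall at C and unmodified T.

6. Subtract background, normalise to whole-lane signal, and compute 1 − (potassium intensity / lithium intensity) at guanines only. Protection across all four tracts would support your model.

X cleavage is only thinly documented, and its mechanism and relative strength are unknown. If the second tract remains unclear, repeat with an all-thymine copy. The neighbouring pair of bands should drop out, although the others may migrate slightly differently.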